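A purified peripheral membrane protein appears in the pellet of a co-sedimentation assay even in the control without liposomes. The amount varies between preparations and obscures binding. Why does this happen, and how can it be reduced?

The protein is most likely aggregating, either in the stock or on dilution into assay buffer. Peripheral proteins often have exposed hydrophobic or charged surfaces that make them sticky, and differences in concentration, freezing and bound nucleic acid explain variation between preparations. The other main possibilities are reversible self-assembly and adsorption to the tube, which looks like a pellet once SDS strips it off.

Start by diluting the protein into the final assay buffer, incubating it at assay temperature and spinning at least as hard as in the assay, typically 100,000 × g for 20 to 30 minutes. Remeasure the supernatant's concentration and use it immediately. If the control is now clean, that preclearing step may be all you need. For future preparations, finish with gel filtration, concentrate gently and freeze single-use aliquots. An A260/A280 above about 0.7 suggests nucleic acid, unless the protein binds nucleotide, and calls for nuclease and a high-salt wash.

If cleared protein pellets again, compare 100, 150 and 300 mM NaCl at 0.5 to 2 µM protein. Keep the pH about a unit from the pI, include 0.5 mM TCEP if there are free cysteines, and shorten or cool the incubation. A pellet that redissolves in high salt suggests reversible assembly. Choose the lowest salt that keeps the protein soluble, since salt also weakens electrostatic membrane binding, and avoid detergents in the assay, as they perturb liposomes.

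To check adsorption, incubate a tube without spinning, empty it and rinse with SDS sample buffer. If that gives a band, use low-binding or BSA-blocked tubes and transfer resuspended pellets to fresh tubes before adding SDS.

If these steps fail, host lipid might be contributing, since it can stay bound through salt washes and chromatography. Compare chloroform/methanol extracts of good and bad preparations by thin-layer chromatography. If lipid tracks with pelleting, wash the immobilized protein with CHAPS, remove the detergent thoroughly and retest.

A consistent background below about 10% can be subtracted using a matched control for each preparation. If it stays high or variable, switch to flotation through a sucrose or Nycodenz step gradient, where bound protein rises with the liposomes and aggregates stay at the bottom.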